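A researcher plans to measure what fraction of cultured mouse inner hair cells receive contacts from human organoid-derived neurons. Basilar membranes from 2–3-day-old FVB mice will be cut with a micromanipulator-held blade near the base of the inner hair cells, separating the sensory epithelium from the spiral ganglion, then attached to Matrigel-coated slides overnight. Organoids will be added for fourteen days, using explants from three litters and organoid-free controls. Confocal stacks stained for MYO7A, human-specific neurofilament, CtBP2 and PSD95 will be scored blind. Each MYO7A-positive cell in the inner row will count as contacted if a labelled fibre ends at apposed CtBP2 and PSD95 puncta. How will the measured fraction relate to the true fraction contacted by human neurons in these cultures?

The fraction would be inflated if mouse fibres left by the cut were scored as new contacts. However, those fibres have been separated from their cell bodies and should degenerate within days, well before the fourteen-day endpoint. Any survivors would lack human-specific neurofilament, and the organoid-free controls would reveal cross-reactive staining. Requiring a labelled ending at apposed CtBP2 and PSD95 puncta also excludes fibres that merely pass by and leftover puncta without a human fibre.

The blade could also kill some inner hair cells. That would reduce the number available to score, but lost cells enter neither the numerator nor the denominator, and the quantity sought is the fraction contacted among cells present in these cultures. MYO7A staining and row position identify those cells, while blind scoring of confocal stacks limits observer bias and false overlap in depth.

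The measured fraction should therefore closely approximate the true fraction of inner hair cells receiving anatomically defined contacts from human neurons, within ordinary sampling and scoring error.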